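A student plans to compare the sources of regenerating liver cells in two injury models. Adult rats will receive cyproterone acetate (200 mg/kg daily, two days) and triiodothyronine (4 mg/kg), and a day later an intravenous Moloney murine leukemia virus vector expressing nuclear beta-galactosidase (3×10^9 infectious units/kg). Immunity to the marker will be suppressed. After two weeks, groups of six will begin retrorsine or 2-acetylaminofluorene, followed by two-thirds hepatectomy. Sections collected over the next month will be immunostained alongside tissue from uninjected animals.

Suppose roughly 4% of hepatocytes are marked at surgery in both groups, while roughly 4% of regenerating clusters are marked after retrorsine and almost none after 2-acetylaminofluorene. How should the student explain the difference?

The stain reports nuclear beta-galactosidase protein, so a positive cell must carry the provirus and still express it. This vector integrates only in dividing cells, and the cyproterone and triiodothyronine pulse drives mainly hepatocytes into division. Free vector is gone long before injury begins. If clusters arise clonally from ordinary hepatocytes, about 4% should be marked. If hepatocytes contribute nothing, almost none should be, even with marked hepatocytes all around them.

Something else could conceivably supply the signal after retrorsine. Endogenous beta-galactosidase is lysosomal and antigenically distinct from the bacterial enzyme, and the uninjected tissue checks background staining. Transduced ductular or progenitor cells are a more serious possibility, but to explain the result they would need to be marked about as often as the deliberately stimulated hepatocytes. That is unlikely for a largely quiescent population, and it would also tend to produce marked clusters after 2-acetylaminofluorene, a model that strongly recruits those cells.

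The signal could instead be hidden after 2-acetylaminofluorene by immune clearance or silencing of the viral promoter. Either would have to remove nearly all of it, in one model only. Immunity is suppressed, marking is equal at surgery, and the retrorsine clusters show that expression survives repeated division. Silencing during a change of cell identity is not strictly excluded, but it is a less economical explanation than an unmarked source. Marked hepatocytes persisting between the negative clusters would further argue against general loss.

The student should conclude that the two models draw on different cells. After retrorsine, the matching frequencies indicate that the small hepatocyte clusters derive mainly from pre-existing hepatocytes that escape the block. After 2-acetylaminofluorene, hepatocyte division is suppressed and the clusters arise mainly from an unmarked population, most plausibly biliary-derived oval cells. That identity is an inference, since those cells were not themselves traced.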